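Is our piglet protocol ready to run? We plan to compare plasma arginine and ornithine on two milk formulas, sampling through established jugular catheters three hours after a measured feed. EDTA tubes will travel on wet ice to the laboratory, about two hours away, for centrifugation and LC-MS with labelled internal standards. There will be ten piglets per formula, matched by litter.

The usual objection would be that recent feeding shifts amino acids, but your measured meal and fixed interval deal with that.

I would look at the journey, during which enzymes and their substrates share a tube. Low temperature slows reactions without necessarily stopping them, so precursors can read low and products high. Even frozen water extracts of dried blood can accumulate the metabolite NAD+, probably because surviving enzymes make it from related compounds.

In your tubes, arginase could be turning arginine into ornithine all the way to the laboratory. Both formulas might then seem to supply too little arginine, or a real difference might be blurred. Standards added on arrival cannot reveal an earlier loss. For piglets this is a suspicion, since species need not lose arginine equally fast.

In mice, about two hours on ice can leave arginine below 20 µM and ornithine above 150 µM despite a clean draw, with arginase the probable cause. I would therefore take a centrifuge to the pens, spin each sample immediately, quick-freeze the plasma and transport it on dry ice. If you must ship whole blood, first split draws from several piglets on each formula. Compare immediate separation with the longest journey, and accept the delay only if its effect is small beside the dietary difference you seek.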